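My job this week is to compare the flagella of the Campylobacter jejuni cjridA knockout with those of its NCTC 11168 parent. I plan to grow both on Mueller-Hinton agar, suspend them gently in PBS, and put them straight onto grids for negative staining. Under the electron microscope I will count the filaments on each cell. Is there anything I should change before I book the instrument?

Seeing this mutant paired with PBS makes me pause. Its partial flagellar defect shows reproducibly as reduced autoagglutination at 24 hours in Mueller-Hinton broth with 0.002% Tween-20, while PBS seems to miss it, though only on anecdotal evidence. But that concern applies when I infer the state of the flagella from how cells settle. Here I will be counting filaments directly, and the buffer merely carries the cells to the grid. Nothing depends on settling, so I will keep the PBS, handle both strains alike, and book the microscope.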